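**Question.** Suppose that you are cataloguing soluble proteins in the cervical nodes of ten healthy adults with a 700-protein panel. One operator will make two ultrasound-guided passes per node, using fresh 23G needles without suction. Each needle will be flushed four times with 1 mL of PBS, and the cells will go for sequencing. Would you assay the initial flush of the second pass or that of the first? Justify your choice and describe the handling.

**Model answer.** The method transfers a very small specimen into a volume roughly a hundred times larger. Such a step dilutes contaminants and targets alike, and leaves scarce targets close to undetectable. How much is recovered can therefore matter more than how pristine the source was.

This does not itself identify the better pass. As a matter of observation, first passes from these nodes tend to recover less protein and vary more between donors, although the evidence is limited. The initial puncture may loosen tissue and release fluid, but that is conjecture. Choosing the first pass because the node is undisturbed would probably shorten the catalogue and make donors seem less alike than they are.

I would assay the first flush of the second pass. Flushes should be ice-cold, spun at 400 g for five minutes, and their supernatants frozen separately at −80°C. Only the cells should be pooled, because later flushes contain less protein.

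To address blood carryover, I would fill an identical needle with each donor's finger-prick blood, flush it with 1 mL of PBS and process it identically. Under a common detection rule, the aspirate should contain many proteins that this control lacks. I would record a second pass's redness, but never reject it on that ground alone.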